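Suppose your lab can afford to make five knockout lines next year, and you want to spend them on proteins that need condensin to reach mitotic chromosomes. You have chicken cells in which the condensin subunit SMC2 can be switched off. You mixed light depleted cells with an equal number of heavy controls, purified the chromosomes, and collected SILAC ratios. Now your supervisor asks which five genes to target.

Before you order anything, ask what a low ratio means. Chromosomes lacking condensin appear to be fragile, and you may recover only half as many, even from a shared tube. A protein that ignores condensin then looks depleted, and you spend months on the wrong knockout. Dividing by histone H4 may not save you, possibly because contaminants do not follow chromosome yield and get inflated by the correction.

So build your shortlist from a new experiment. Harvest at about 80% mitotic cells, and isolate the two populations separately under identical conditions, pooling about three preparations of each. Measure DNA with PicoGreen before adding SDS. Now comes the step that matters most: combine equal masses of chromosomal DNA. For mass m, take volume m/c from a pool of concentration c.

Check that the core histone ratios sit near one, and only then rank proteins by log2(R_protein/R_H4), where R is light/heavy. Other condensin subunits should fall selectively. You are seeing only chromosomes that survived isolation, so image your best candidates in intact cells before choosing the five.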